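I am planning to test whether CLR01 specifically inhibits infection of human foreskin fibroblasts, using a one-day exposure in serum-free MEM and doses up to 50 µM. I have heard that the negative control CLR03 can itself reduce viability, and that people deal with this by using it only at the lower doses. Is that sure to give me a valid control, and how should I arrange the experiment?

For the conditions you describe, you can rely on that design without a preliminary trial. The fall in metabolic viability, read by MTT at 24 hours, occurs above about 17 µM CLR03, so a ceiling of 15 µM keeps you below it. CLR01 is tolerated at 50 µM. What the design cannot give you is evidence of specificity at the highest doses, where an equal amount of CLR03 is no longer inert.

1. Set up vehicle and both compounds at 5 and 15 µM, and rest your specificity claim on those pairs. For cell-free human cytomegalovirus this leaves ample room, because about 2 µM CLR01 can halve infection.

2. Add CLR01 at 25 and 50 µM, and compare these wells with vehicle. State that vehicle is their only control, as a lower dose of CLR03 does not count as a match.

3. Treat sister wells identically, then read MTT and count nuclei. Do this even if infection in the CLR03 wells looks ordinary, because that readout can hold steady while viability drops.

4. Before interpreting the pairs, confirm that CLR03 resembles vehicle in viability, cell number and infection signal. A control that pulls the signal down would make CLR01 seem less effective.

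5. Resist adding serum as a precaution, since 20% fetal calf serum abolishes CLR01's antiviral effect.

The assurance does not extend to other cells, media or exposure times. These fibroblasts tolerate 50 µM CLR01 for five days, but you cannot assume that CLR03's ceiling lasts as long. Before any such change, compare vehicle with both compounds at 5, 15, 25, 35 and 50 µM on one plate, and cap each at a preset threshold, such as 90% of vehicle for both MTT and nuclei.

For your one-day experiment, go ahead with pairs at 5 and 15 µM and the parallel viability wells.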